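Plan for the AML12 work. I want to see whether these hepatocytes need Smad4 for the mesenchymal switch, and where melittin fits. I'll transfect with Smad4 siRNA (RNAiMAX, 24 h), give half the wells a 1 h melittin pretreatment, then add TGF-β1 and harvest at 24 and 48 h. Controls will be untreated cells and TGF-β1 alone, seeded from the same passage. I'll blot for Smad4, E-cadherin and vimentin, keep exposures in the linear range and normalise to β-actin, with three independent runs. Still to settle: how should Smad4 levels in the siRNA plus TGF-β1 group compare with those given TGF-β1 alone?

Let's follow Smad4 from message to band. The siRNA cuts the message during the first day, and existing protein then disappears through turnover and cell division. Our harvests fall about 48 and 72 hours after transfection begins, within the usual knockdown window. Untransfected cells and surviving protein will leave some signal.

Could the lipid, or any RNA duplex, shift Smad4 by itself? Our controls don't separate that out, but it would take a severalfold change to mimic or cancel a good knockdown. Ordinary RNAiMAX and siRNA doses are unlikely to do that to a constitutively expressed protein.

Next, TGF-β1 moves Smad4 into the nucleus, so we could leave some in the pellet. Both groups receive TGF-β1, though, and ordinary whole-cell lysis recovers that pool. Any extra message induced by the cytokine is still a target for the siRNA.

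We should therefore see clearly less Smad4 relative to β-actin with siRNA plus TGF-β1 than with TGF-β1 alone at both harvests, with a reduction of roughly 60 to 90% if transfection is efficient. A non-targeting siRNA would help us attribute E-cadherin and vimentin changes specifically to Smad4, but it doesn't alter that expectation.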